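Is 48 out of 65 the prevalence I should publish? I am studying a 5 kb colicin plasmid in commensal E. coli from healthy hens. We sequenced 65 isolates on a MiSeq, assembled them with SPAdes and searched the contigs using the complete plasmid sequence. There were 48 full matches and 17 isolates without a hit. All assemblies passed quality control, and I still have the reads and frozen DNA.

That is a lower bound until you check the reads of the other 17. SPAdes sometimes loses an entire plasmid that could be reconstructed from the very same data. Opening the final graph is no independent test, since it went through the same simplification as the contigs. Nor do good quality scores or 48 successes exclude the problem.

As a rough guide, expect a few percent of E. coli plasmids to disappear this way, but that figure rests on limited evidence and yours could behave very differently. Cleaning of sequence with unusual coverage is a suspected, unproven cause.

Here is what to do for each of the 17.

1. Map the trimmed reads to one reference containing both the colicin plasmid and that isolate's contigs. Reads from shared sequence will then be recognized as ambiguous.

2. Calculate breadth (covered plasmid bases divided by plasmid length) and relative depth (median plasmid depth divided by median chromosomal depth). This check has not been formally validated, so choose thresholds by treating confirmed carriers and negative controls identically.

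3. Call the plasmid present when breadth is nearly complete and depth is in the carrier range. Coverage of mobile elements alone is insufficient. Very low depth may mean contamination or carriage by a minority of cells.

4. Reassemble with plasmidSPAdes and search again, particularly if mapping was positive or your reference might be a distant relative. Another assembler or different k-mer sizes may help too. Finding nothing does not prove absence, as plasmidSPAdes misses plasmids with coverage like the chromosome's.

5. Run PCR on the frozen DNA that was sequenced for anything still unclear.

Add the newly supported carriers to your 48 and divide by 65. Describe isolates with adequate depth and no plasmid-specific coverage as "not detected in the reads". They could still have lost the plasmid during culture, extraction or library preparation.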